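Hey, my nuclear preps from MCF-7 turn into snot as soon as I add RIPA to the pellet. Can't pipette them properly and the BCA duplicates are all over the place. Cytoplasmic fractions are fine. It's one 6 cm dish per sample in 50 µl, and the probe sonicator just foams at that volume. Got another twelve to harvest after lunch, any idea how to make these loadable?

That's genomic DNA released from the nuclei, and Benzonase is the easiest fix. Add about 25 units per 50 µl of RIPA, plus 2 mM MgCl2, ideally without EDTA and with SDS no higher than 0.1%. Leave on ice for 30 minutes, flicking occasionally, until it pipettes freely. Spin at 16,000 g for 10 minutes and run the BCA on the supernatant. This should rescue your existing preps too.

If you have no nuclease, use a bath sonicator with ice water for five to ten rounds of 30 seconds on and off. Failing that, dilute to 100 µl and shear through a 27G insulin syringe.

You can also snap-freeze this afternoon's nuclear pellets and lyse them once you have enzyme. Just treat all twelve alike.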